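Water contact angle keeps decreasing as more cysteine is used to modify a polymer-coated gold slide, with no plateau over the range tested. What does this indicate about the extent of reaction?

On its own, it says little about the extent of reaction. The reaction may not have reached saturation, since each grafted cysteine adds polar groups. But if the polymer is very thin and only adsorbed, excess cysteine may displace it and bind the gold, which can also lower the angle. Nor does it give a percentage conversion, since contact angle senses only the outermost nanometre or so and is not linear in coverage.

To find the endpoint and confirm that the change is covalent:

1. Run a buffer-only control and, if possible, a polymer lacking the reactive group. Measure dry thickness by ellipsometry and reject concentrations that leave the film thinner than the buffer-only control.
2. Wash with salt solution, then water, and dry every slide identically. If the angle rises again, loosely adsorbed cysteine was contributing.
3. While the film stays intact, extend the series to two, five and ten times your highest concentration, keeping time and pH fixed. Use fresh solutions, because cysteine oxidises to cystine in air. If the angle levels off, try doubling the reaction time to confirm saturation.

If you need a number for conversion, measure sulfur by XPS or follow the loss of the polymer's reactive group by reflection infrared spectroscopy, on intact films only. Count sulfur near 164 eV. Thinning with a rising gold signal indicates film loss, even before gold-bound sulfur appears near 162 eV. Even a true plateau in the angle only shows that the surface wettability has stopped changing, and buried sites may remain unreacted.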